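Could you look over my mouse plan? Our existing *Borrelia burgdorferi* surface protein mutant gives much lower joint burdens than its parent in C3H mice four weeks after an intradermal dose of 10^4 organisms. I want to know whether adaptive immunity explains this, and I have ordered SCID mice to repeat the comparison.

Most people would reuse 10^4, but in SCID mice that dose can let a weak colonizer catch up, falsely suggesting immune evasion. Pilot both strains at 10^3 too, since evidence for this effect is thin and needs checking with your mutant. Choose a dose that separates them while the parent infects reliably, then confirm in fresh mice with a complemented mutant. Report every dose. A persisting gap shows a function independent of adaptive immunity, without excluding an additional immune role. Equal burdens at one dose leave your question open.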